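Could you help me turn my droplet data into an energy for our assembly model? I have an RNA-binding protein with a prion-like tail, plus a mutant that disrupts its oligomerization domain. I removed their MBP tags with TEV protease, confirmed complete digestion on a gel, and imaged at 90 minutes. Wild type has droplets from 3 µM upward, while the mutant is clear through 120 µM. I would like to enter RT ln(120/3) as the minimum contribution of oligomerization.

Your mutant was scored at only 90 minutes. Weakly interacting prion-like proteins can stay clear for 10–12 hours after complete cleavage and then condense, probably because they nucleate slowly. Its threshold could lie below 120 µM, so neither the fortyfold ratio nor the energy is a valid minimum. For now, record the threshold as undetermined.

1. Concentrate the mutant while tagged, and extend its series to at least 300 µM if possible.
2. Add TEV to both series, seal immediately against evaporation, and hold the temperature constant. Check cleavage separately.
3. Image both at one common time, at least 12 hours later. Your existing wells can serve if they stayed sealed.
4. Look again at 24 hours, and keep waiting if the boundary is falling. Check for round droplets rather than aggregates.
5. Bracket each threshold between the highest clear and lowest droplet-containing concentrations, stating time, temperature and buffer.

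Twelve hours comes from limited evidence and does not guarantee equilibrium. Before calculating an energy, show that each supernatant concentration is stable and independent of total protein.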